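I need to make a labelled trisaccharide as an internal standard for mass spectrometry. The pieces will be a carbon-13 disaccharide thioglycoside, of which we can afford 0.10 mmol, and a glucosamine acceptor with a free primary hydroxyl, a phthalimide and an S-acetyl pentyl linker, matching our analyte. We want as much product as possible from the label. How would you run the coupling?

I would start by listing everything the promoter could react with. A reagent chosen for its appetite for one element is liable to find that element wherever it occurs, including in a group that is only being carried along. If both sites are available when it arrives, you are relying on a selectivity it may not have.

In your pair, sulfur occurs in the donor's leaving group and again in the linker's thioester. The latter looks too weak a nucleophile to matter, yet adding either NIS/TfOH or p-TolSCl/AgOTf to such a mixture can leave almost no trisaccharide. The promoter probably attacks the thioester, though this is inferred. You could spend all your label for a trace of standard.

Keep the acceptor out until the donor has consumed the promoter, which can bring the yield to about 70%. Few pairs have been examined, so rehearse with unlabelled donor.

Stir 0.10 mmol of donor in 1 mL of dry dichloromethane with activated 4 Å sieves for 30 minutes, and cool to −78 °C. Add 0.30 mmol of AgOTf in 1:1 ether/dichloromethane, wait five minutes, and deliver 0.10 mmol of p-TolSCl by microsyringe. Any excess would be left for the acceptor. When the colour has faded and TLC shows no donor, run 0.09 mmol of acceptor solution slowly down the cold wall. Warm to −20 °C over an hour, quench with diisopropylethylamine once the acceptor is gone, and confirm the mass and the S-acetyl singlet near 2.3 ppm.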